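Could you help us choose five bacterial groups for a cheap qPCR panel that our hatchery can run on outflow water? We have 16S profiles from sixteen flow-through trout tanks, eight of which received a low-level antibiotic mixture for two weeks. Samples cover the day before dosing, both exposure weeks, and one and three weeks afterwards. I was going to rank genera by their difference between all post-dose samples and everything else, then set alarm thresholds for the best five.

Your ranking and thresholds both depend on which samples count as disturbed, so settle that first. Tank water can return to a control-like state within a week of washout, even with the fish's skin still altered. At low doses, it can also take two weeks to diverge. Pooling all four dates could dilute the useful markers and favour genera peculiar to individual tanks.

1. Reserve two treated and two control tanks, with all their dates, for validation.
2. Subsample the remaining profiles to equal depth and compute Bray–Curtis dissimilarities.
3. Run PERMANOVA separately for each date, beginning with the last exposure day. Use same-day controls, because untreated water drifts too, and permute whole tanks.
4. Read R², the treatment sum of squares divided by the total, alongside p. Chance alone averages 1/(n−1), or about 9% for your twelve training tanks. Also check whether treated-to-control distances exceed control-to-control and baseline distances.
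5. Mark baseline and control water undisturbed. Mark treated water from the final exposure day disturbed if its divergence is confirmed. Enter washout water as having no detectable disturbance unless an excess remains. Regard the first exposure week as uncertain, and exclude any set that stays ambiguous. Record exposure separately.
6. Rank genera using the confirmed positives against their same-day controls. Choose five that respond consistently across tanks, then set thresholds from qPCR measurements of those extracts and your negatives.
7. Run the panel on the reserved tanks. Look for a score that rises with exposure and declines after washout.

The expected timing has limited support and applies to cool tanks that clear drugs quickly. Measure it again before using the panel with recirculation, ponds, therapeutic doses or persistent residues. Tell the hatchery that the panel reports a current shift in the water, so a negative cannot exclude earlier exposure or show that the trout have recovered.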